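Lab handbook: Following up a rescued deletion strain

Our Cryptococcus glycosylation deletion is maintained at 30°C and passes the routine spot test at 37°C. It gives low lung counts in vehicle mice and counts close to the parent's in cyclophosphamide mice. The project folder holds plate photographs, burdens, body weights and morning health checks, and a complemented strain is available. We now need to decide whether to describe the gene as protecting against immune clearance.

The warmest plate in the folder was at 37°C, almost a degree below a healthy mouse's nightly peak. A glycosylation mutant can pass that test and fail at 38°C. Because cyclophosphamide can cool mice by about 1°C, the rescue may reflect relief from heat.

1. Test parent, deletion and complemented strains at 30, 36, 37, 38 and 39°C. This covers routine culture and cooled, average and active mice, with a margin. Run both growth curves and agar spots, as severity can differ.

2. Put a calibrated probe into medium in central and edge wells. Aim for ±0.2°C, since a cool incubator can hide the phenotype.

3. Compute mutant rate over parent rate for each temperature in at least three independent runs. Heat may slow the parent too, so a falling ratio is what matters. Locate any fall to half a degree and check that the restored gene reverses it.

4. Take core readings from both treatment groups in light and dark phases, before dosing and throughout. Morning checks miss the peak. A poorer growth ratio at vehicle temperatures signals confounding, while constant relative growth and viability make cooling unlikely.

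5. Subtract mean log10 mutant burden from mean log10 parent burden within each treatment. A smaller gap measures rescue, but an interaction test cannot identify its cause, since both explanations predict it.

6. With animal protocol approval, warm treated mice to track control temperatures. Rescue that is lost points to cooling, and rescue that survives points to immunity or another drug action. Targeted depletion is an alternative, provided you confirm that it removes the cells without shifting temperature.

7. Word the conclusion around these measurements. The thermal account has only narrow, indirect support, and both causes may operate. Failure to rescue with a partial depletion, or with one cell type removed at a time, does not exclude immunity.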